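See labelled RNA on a nitrocellulose membrane, and you might hastily call all of it protein-bound, since free RNA is supposed to pass through. But some membranes keep RNA that was never linked to protein, for reasons that remain unknown. The general point is that a support can contribute to a result that we credit entirely to the sample.

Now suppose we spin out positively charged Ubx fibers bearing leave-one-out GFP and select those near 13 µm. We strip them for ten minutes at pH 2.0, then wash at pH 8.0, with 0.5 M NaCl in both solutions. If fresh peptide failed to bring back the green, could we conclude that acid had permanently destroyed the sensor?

We would be overlooking the fiber, just as our hasty reader overlooked the membrane. The mechanisms needn't match, and the errors run in opposite directions. The membrane adds apparent binding, while the fiber can hide the binding ability of a recoverable protein.

What seems to happen is that stripping uncovers negative residues around the pocket, and these settle against positive Ubx, keeping the peptide out. Half-molar salt is too weak to prevent it. So take new fibers, and both strip and refold them in 1.0–1.25 M NaCl, which lets them respond after the same acid exposure. Don't push on to 1.5 M, or background will conceal the recovery.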